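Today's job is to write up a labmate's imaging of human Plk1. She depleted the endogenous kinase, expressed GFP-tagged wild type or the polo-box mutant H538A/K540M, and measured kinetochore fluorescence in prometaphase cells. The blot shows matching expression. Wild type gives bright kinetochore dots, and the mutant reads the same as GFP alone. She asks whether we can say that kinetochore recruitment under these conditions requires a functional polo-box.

These substitutions hit the phosphate pincer, so I first ask whether any signal needs explaining. Pincer mutants can keep docking in cells, as yeast Cdc5 does at cohesin, and substantial residual signal would call for a cleft mutant before anyone proposed another pathway. Here the mutant is already at the GFP-only baseline. The pincer mutation was sufficient, and a stronger allele would have nothing measurable left to remove. I will plot the background-subtracted intensities beside the blot and write that detectable kinetochore recruitment requires a functional polo-box under her conditions.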